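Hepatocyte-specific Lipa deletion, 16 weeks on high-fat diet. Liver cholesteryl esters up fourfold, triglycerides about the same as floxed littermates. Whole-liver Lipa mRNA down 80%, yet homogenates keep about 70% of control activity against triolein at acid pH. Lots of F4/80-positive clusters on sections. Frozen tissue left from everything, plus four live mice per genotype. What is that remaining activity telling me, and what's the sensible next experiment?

Check how you emulsified the triolein. Lysosomal acid lipase (LAL) needs negatively charged phospholipid for full activity, whereas other, unidentified liver acid lipases appear not to. Phosphatidylcholine alone can therefore make a good knockout look nearly normal, and your fourfold rise in cholesteryl esters suggests the deletion worked.

The other main candidate is real LAL from macrophages, which your Cre spares. The F4/80 clusters fit enzyme-rich cells gathering around lipid-laden hepatocytes, and activity needn't track mRNA. A saturated assay could also compress the difference.

First, reassay the frozen liver at pH 4 to 4.5 with and without Lalistat 2 (titrate from 1 to 20 µM), using triolein and cholesteryl oleate at several protein dilutions. Compare 300 µM triolein in 45 µM phosphatidylcholine alone against 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally with 17 µM bis(monoacylglycero)phosphate. If the charged emulsion widens the genotype gap, use it for LAL. If the genotypes separate on dilution, use less homogenate. If the residual activity resists Lalistat, it is another enzyme, and you should report it separately from the sensitive fraction. If it is sensitive and cleaves both substrates, it is very probably LAL.

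If substantial LAL remains, use the live mice to locate it. Separate hepatocytes and F4/80-positive cells after collagenase perfusion, and measure Lalistat-sensitive activity, Lipa mRNA and recombination in each. I'd expect deficient hepatocytes and highly active macrophages. Active hepatocytes would suggest escape from deletion if the allele is intact, or uptake of secreted enzyme if it is recombined.

Practise on spare fatty mice, because lipid-laden hepatocytes can float and be discarded, and check the hepatocyte fraction for macrophage contamination. If isolation fails, combine F4/80 staining with in situ hybridisation against the deleted Lipa region.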